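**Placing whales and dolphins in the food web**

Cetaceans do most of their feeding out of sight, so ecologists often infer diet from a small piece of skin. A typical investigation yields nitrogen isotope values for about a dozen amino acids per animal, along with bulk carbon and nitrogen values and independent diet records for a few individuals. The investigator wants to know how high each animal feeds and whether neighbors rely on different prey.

Trophic position (TP) is usually derived from the δ15N gap between glutamic acid and phenylalanine. In cetaceans, this gap opens more slowly than the usual equation expects, so a top predator can resemble a herbivore. Pooling amino acids or using two enrichment factors does not cure the problem. Proline, perhaps because it responds less to diet quality, gives credible answers for Norwegian killer whale skin:

**TP = 1 + (Pro − Phe − 3.1)/4.5**

The constants are the offset in primary producers and the enrichment per level, both in ‰.

The most important task is to test this equation on your own species, tissue and population. Its support comes from a few wild populations, findings differ among laboratories, and it can read high for one species and low for another. For animals of known diet, average the prey TPs by dietary share and add one. Do not trust the equation if it lands far from that benchmark.

Work through the data as follows.

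1. Reject peaks below the size at which duplicates stop agreeing.
2. Run the known-diet test. If it passes, apply 4.5‰ to every animal. See whether your conclusions survive using 5.5‰, bearing in mind that this alternative was tuned to fish-eaters afterward.
3. Attach an error of SD = √[sPro² + sPhe² + 1.7² + (2.2 × (TP − 1))²]/4.5, with each s an analytical standard deviation. Expect around 1.5 levels near TP 4. Compare individuals only within a single population and tissue, where much of this error is common to all.
4. Before attributing high phenylalanine to another feeding ground, regress phenylalanine plus lysine on bulk δ13C and δ15N. Tight relationships point to baseline differences. Loose ones among neighbors point to trophic enrichment.
5. Pursue finer distinctions by clustering, since neither TP nor threonine reveals them dependably. Use untransformed Ala, Asp, Glu, Gly, Leu, Lys, Phe, Pro and Ser values with Euclidean distance and complete linkage, naming clusters after their members of known diet.

Some animals will be misassigned, and because skin records only the past few months, seasonal prey may go undetected.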